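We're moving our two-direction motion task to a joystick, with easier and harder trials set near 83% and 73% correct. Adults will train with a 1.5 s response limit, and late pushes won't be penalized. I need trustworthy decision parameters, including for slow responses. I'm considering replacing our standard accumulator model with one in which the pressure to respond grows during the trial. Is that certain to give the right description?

No. That urgency model fits better when misses are heavily penalized, but its advantage isn't established without penalties. Your participants might instead keep a steady criterion and guess just before time expires.

It is still worth testing. In tasks like yours, estimated accuracy can end near chance at both difficulties with very few misses, and a standard model cut off at 1.5 s then overestimates late performance. The picture differs from lab to lab, so first inspect your miss counts and accuracy over response time, with confidence intervals.

Fit the standard model alongside one that feeds an identical rising signal to both accumulators. Estimate its offset, shape and scale freely, and let drift vary across trials in both models. Ask whether each predicts your misses and slow-trial accuracy, and use BIC to weigh the extra parameters. Even an excellent fit won't separate urgency from collapsing bounds.

Stay with the standard model if it passes both checks with similar BIC. If people miss less or deteriorate faster than it predicts, compare urgency with timed guessing and include joystick blocks with no time limit.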